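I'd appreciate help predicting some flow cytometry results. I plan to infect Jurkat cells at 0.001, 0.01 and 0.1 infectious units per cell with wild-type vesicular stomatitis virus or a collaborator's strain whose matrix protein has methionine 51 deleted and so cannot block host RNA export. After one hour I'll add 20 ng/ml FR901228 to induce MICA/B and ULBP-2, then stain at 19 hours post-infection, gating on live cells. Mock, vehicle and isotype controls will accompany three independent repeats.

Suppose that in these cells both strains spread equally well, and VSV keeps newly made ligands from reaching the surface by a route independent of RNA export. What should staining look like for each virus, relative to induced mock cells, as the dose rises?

Let's start with how many cells the virus reaches. Our doses initially infect about 0.1%, 1% and 10% of the culture, but VSV releases progeny within roughly four to six hours, so we have time for several rounds. Meanwhile, FR901228 builds up surface ligand over many hours. Dose therefore mostly sets how early the typical cell is infected, and so how much ligand it displays before the block takes hold.

Now we add the mutation. Deleting methionine 51 removes the block on host RNA export. That could ordinarily let interferon slow the mutant, but we have assumed equal spread. We have also assumed that ligands are held back by a route independent of export. The mutant therefore lets ligand messages reach the cytoplasm, yet the proteins still fail to reach the surface.

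Could we get matching results simply because the mutant has reverted? Revertants would have to make up much of the stock, and restoring a deleted codon is far harder than reversing a point substitution. With equal spread, a rare revertant would also have no way to take over in nineteen hours. We can set that aside, particularly as a true mutant should give the same result here.

We might also wonder whether the strains kill at different rates, leaving different survivors in our live gate. That could change event counts and produce modest differences at the top dose, but it is unlikely to restore induced staining in a largely infected culture.

So we should see both viruses lower MICA/B and ULBP-2 staining relative to induced mock, by about the same amount at each dose. Suppression should be weakest at 0.001, perhaps with a bright shoulder of cells reached late, and deepen towards vehicle levels at 0.01 and 0.1, where it may plateau. Pre-existing ligand can keep staining above isotype. We expect no rescue by the deletion.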